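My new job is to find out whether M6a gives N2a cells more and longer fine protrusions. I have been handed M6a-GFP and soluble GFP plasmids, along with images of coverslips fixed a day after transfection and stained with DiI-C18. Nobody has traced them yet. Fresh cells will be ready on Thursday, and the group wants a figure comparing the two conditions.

Tracing DiI everywhere sounds fair, but it can fill induced tubules poorly. I would lose counts and length mainly from the M6a group. These tubules may be just 100–200 nm wide with little actin, so phalloidin or transmitted light will not rescue me.

First, I will let the tag define each tubule. Soluble GFP is a poor control because tubules hold little cytoplasm. I need GFP on a membrane protein that reaches the surface without tubulating. Membrane-anchored GFP would need validation.

Second, if we want a shared stain, I will use NBD-C6-sphingomyelin for its better filling, with both constructs in red because NBD overlaps GFP. I will fix in 4% paraformaldehyde for 30–60 minutes, stain at 5 µM in PBS for 1–3 hours at room temperature, and rinse gently without detergent.

Third, I will validate any stain, since the evidence is qualitative and limited to one protein. Tracing both channels independently in the same cells gives detection (stain count divided by tag count) and coverage (stained length divided by tagged length for matched tubules). The longest tubules deserve particular attention. If either ratio falls below one by more than my repeat-tracing error, I will change labels or optimize and revalidate.

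Fourth, I must test fixation, which those ratios cannot assess because both channels lose the same protrusions. It can shorten them or roughly halve their number, although M6a losses are unmeasured. On Thursday I will transfect cells to compare live and fixed tag measurements in both groups. A fall in count or length means measuring live, quickly and gently.

Finally, I will count protrusions over 5 µm in about 30 cells per construct, keep all lengths and score detached fragments separately. Fixed tubules can tremble, so I will compare fast repeated frames. Any antibody goes on after fixation because it can collapse live tubules. I will avoid calling them filopodia, since many may be retraction fibers.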